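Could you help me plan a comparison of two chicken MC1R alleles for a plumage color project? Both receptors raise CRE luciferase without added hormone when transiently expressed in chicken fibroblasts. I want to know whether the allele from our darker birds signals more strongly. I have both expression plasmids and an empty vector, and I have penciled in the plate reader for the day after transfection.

Your signal builds as transfected cells accumulate receptor and make luciferase, but the response has a ceiling. By the next day, the weaker allele may have caught up, concealing a severalfold difference.

Harvest about 9 hours after transfection instead. If you can, also test twofold dilutions of receptor plasmid at 24 hours, holding reporter and total DNA constant. Normalize to time-matched empty vector, and take the ratio between alleles only where both exceed background and are still climbing. That timing is borrowed from another system, so go somewhat later if signals are faint.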